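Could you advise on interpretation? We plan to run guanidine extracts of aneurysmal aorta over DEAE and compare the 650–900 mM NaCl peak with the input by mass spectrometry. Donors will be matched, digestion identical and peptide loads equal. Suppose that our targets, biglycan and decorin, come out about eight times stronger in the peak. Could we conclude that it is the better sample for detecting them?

Whenever you keep one fraction, ask whether much of the target leaves in another, since that can cancel the benefit. Isolating mitochondria from parkin-deficient flies hides most of a damage mark, probably because the damaged organelles are discarded.

On your column, the equivalent needs a large pool of target without glycosaminoglycan chains. Cleaved G1 domains of versican and aggrecan form such a pool, eluting early and reading lower in the peak than in the input.

Your targets, though, are biglycan and decorin, which do concentrate in this peak from this tissue, commonly fivefold or more. An eightfold gain would mean what it appears to mean. Go ahead and use the high-salt peak to detect them.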